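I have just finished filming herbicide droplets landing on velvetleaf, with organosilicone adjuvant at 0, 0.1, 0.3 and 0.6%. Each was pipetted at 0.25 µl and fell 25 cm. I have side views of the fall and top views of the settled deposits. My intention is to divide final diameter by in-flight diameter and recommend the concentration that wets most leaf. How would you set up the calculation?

Pipetted surfactant droplets can contain air bubbles, more often at higher concentrations. These swell the in-flight diameter D₀, so your ratio could decline even as coverage improves.

Base the recommendation on wetted area A, traced from your top views at one time after settling. Your volumes and heights already match, so the areas are directly comparable. Give the gain at each concentration step. If you want to normalise, calculate Dₗ = (6V/π)^(1/3), which is 0.782 mm for 0.25 µl, and quote √(4A/π)/Dₗ.

Next, search the side views for bubbles. Mark any droplet that exceeds Dₗ by more than the scatter in your 0% group, and estimate its air fraction as 1 − (Dₗ/D₀)³. Large droplets without visible bubbles call for weighing a batch to verify the volume. Graph D₀, bubble frequency, area and your ratio against concentration, watching for D₀ climbing as the ratio drops. Then repeat the ranking without bubbly droplets, which can burst into wider films.

The bubble evidence is narrow and qualitative, and your ranking may not carry over to nozzle sprays or weed control.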